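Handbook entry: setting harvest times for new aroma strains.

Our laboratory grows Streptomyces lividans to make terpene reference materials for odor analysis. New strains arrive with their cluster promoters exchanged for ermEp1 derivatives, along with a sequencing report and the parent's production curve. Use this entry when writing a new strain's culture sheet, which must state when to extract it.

Copying the parent's harvest time is customary, but it can miss production that starts later and lasts days longer.

1. Assay triplicate cultures of both strains every 12 h for at least 96 h, because constitutive promoters do not guarantee early product.
2. Add samples between 12 and 30 h, because evidence for a delay comes from a different system.
3. Continue until titers plateau, so that each strain gets its own harvest time.
4. Follow each operon's promoter with a reporter, because timing, strength and balance can affect yield separately.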